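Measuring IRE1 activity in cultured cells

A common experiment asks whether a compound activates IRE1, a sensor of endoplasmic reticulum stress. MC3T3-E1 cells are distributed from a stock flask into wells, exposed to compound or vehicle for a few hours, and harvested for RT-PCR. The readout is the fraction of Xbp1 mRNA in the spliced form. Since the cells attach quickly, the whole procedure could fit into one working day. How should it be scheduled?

Spread the work over two days, with a full day between seeding and treatment. In MC3T3-E1 cells, routine passaging causes substantial Xbp1 splicing without any added stressor. The response peaks around 6 hours after plating and returns to baseline by 24 hours. Cells seeded in the morning and harvested in the afternoon are therefore sampled near its height.

A vehicle control harvested at the same time shows this background but cannot remove it. Because the spliced fraction cannot exceed 1, a high starting value leaves less room for induction, and the compound could appear weaker than it is. Subtracting the control assumes that the responses to passaging and treatment simply add, which has not been established.

Changes in handling do not solve the problem. Dissociation with EDTA alone produces about as much splicing as trypsin. Plastic without tissue culture treatment reduces spreading but leaves about half the response. Nor does the microscope show when cells are ready, since attachment and spreading themselves drive at least part of the splicing.

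The procedure is as follows.

1. Seed all conditions on the same kind of surface, and record the time.
2. Leave the cultures for 24 hours. It is not established that a shorter overnight interval is enough, so cells seeded at 16:00 should be treated from 16:00 the next day.
3. Collect any unstressed baseline sample only after this interval.
4. Add compound and vehicle to their respective wells.
5. Harvest treated and control wells together, so that time since plating is equal.
6. Calculate spliced Xbp1 divided by the sum of spliced and unspliced Xbp1, and compare the groups.

When drawing up the timetable, choose the hour of treatment first and book the seeding for that hour on the preceding day.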